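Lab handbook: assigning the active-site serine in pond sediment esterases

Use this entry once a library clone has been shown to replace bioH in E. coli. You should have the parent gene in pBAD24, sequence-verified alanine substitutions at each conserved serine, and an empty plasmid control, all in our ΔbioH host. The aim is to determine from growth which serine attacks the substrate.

People usually induce everything and look for no growth, but abundant crippled enzyme can satisfy the minute biotin requirement.

1. Streak on biotin-free M9 glycerol with 0.1 U/mL avidin, which traps stray biotin, both with and without 0.02% arabinose.
2. Include a biotin plate without avidin to establish viability.
3. Judge without arabinose, where defects show, provided the parent grows and the vector fails. If necessary, induce minimally.
4. Shortlist mutants that fail there, including those arabinose rescues, because losing the nucleophile can leave residual activity.
5. Assay purified candidates at several dilutions, since instability also impairs growth.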